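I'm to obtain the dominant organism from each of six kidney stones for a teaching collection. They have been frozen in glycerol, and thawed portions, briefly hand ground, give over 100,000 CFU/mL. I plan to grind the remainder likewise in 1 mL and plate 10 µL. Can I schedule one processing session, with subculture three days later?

Freezing might worry me, but thawed portions still grow.

I am relying on a rough crush to get cells out of a solid, and embedded cells can go undetected. That produces false negatives when the released numbers approach the detection limit. In sparsely colonized stones, grinding probably leaves enough behind to lose positives that brief bead beating would find.

These stones, though, yield over a thousand colonies per 10 µL after grinding. Even a tenfold shortfall leaves plenty, and I need only the commonest organism.

One session will do. I'll grind as usual, streak 10 µL on blood and MacConkey agar, incubate at 37°C, and pick isolated colonies on day three.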